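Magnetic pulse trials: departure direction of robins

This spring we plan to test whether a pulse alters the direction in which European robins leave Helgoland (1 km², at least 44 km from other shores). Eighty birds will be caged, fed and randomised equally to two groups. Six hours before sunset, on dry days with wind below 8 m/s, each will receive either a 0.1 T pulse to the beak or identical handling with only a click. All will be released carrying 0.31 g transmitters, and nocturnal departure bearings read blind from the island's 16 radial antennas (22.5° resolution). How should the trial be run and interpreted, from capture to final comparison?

Let's follow a robin through the trial. It weighs roughly 16 to 18 g, so the tag adds about 2%, a modest load shared by both groups. The pulse is meant to remagnetise magnetic particles, and reported behavioural effects last for days. Six hours until sunset fits comfortably within that, although birds that linger for a week or more could dilute an effect.

Could they turn after we lose the signal? At roughly 10 m/s, a robin clears the island in a minute or two, and a detection range of roughly 5 to 10 km gives us about 8 to 17 minutes of flight. We are therefore measuring a course held over open sea, with no nearby coast to follow. Later turns would mislead us about sustained heading if they differed between groups, but our question is departure direction, which they cannot alter.

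Next we compare resolution with scatter. Bins of 22.5° add a rounding error of about 6.5°. Against a rough between-bird spread of 40°, that raises the total only to 40.5°. If about 30 birds per group give usable bearings, the standard error of the difference is around 10°, so we can reliably detect a shift of roughly 30°.

We can run the trial as planned. We record age and fat at capture, standardise caging and feeding, and keep the head's orientation in the coil fixed. We treat and release both groups on the same days, so they share the weather, then take bearings blind from the final fading signal using a preset definition of nocturnal departure. We report delays and missing bearings by group, and compare both mean direction and scatter with circular statistics. A difference means that the pulse alters departure direction, without identifying the receptor. No difference argues against a large effect here, while leaving small shifts possible.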